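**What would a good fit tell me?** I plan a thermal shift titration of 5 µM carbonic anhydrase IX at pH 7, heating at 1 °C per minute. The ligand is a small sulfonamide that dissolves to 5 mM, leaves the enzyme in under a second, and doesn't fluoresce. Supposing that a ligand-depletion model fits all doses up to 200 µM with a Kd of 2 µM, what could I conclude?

**Best answer:** You are extracting an equilibrium constant while the temperature moves, which is risky whenever binding can't keep pace. Slow release is the suspected reason that some picomolar sulfonamides stop raising the melting temperature at one equivalent. Fitting their plateau understates affinity, so those fits are anchored at 1:1 and checked at another pH.

Such a lag requires a complex that survives while the temperature changes appreciably. Yours comes apart before the block warms by a sixtieth of a degree, so binding has ample time to equilibrate.

You could conclude that Kd is about 2 µM at pH 7 and your reporting temperature, within the assay's roughly twofold uncertainty. Keep every dose, fix the unfolding parameters and binding enthalpy as usual, and report the whole-curve fit.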